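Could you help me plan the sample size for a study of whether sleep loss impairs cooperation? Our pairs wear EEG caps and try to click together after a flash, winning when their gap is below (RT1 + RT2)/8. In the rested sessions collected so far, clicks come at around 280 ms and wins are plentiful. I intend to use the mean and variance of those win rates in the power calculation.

Collect a new baseline first. People independently clicking at top speed often satisfy your rule, so you could be powering a study of reaction consistency.

For RTs under 1.6 s, set A = (exp(RT) − 1)/2.5, using seconds; otherwise, A = RT. Award wins when the raw gap is below (A1 + A2)/8. Tell players that quick clicks make winning harder, but disclose neither formula nor breakpoint.

Evidence across labs is mixed, so verify that pairs asked to race now win less than pairs asked to coordinate. Then estimate your sample size from the revised game.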